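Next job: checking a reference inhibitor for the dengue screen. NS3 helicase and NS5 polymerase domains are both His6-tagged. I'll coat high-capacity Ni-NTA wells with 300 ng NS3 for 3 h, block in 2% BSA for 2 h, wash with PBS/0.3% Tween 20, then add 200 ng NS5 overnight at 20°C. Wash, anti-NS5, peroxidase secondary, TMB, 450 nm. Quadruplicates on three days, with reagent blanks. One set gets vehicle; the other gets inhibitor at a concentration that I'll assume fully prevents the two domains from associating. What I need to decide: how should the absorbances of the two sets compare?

The signal reports any NS5 left in the well, however it is held. NS5 carries the same His6 tag as NS3, so does it have free nickel to bind? At roughly 50 kDa, 300 ng of helicase is about 6 pmol, while high-capacity wells typically hold tens of picomoles or more. Most sites will remain open. BSA reduces adsorption to plastic but competes poorly with a His6 tag, and Tween won't remove nickel-bound protein. Overnight is ample time for the roughly 3 pmol of NS5 to be captured directly.

The inhibitor leaves that route intact, and reagent blanks won't reveal it. Wells given NS5 without NS3 would, and I expect them to read nearly as high as the complete wells. To measure association, I need to cleave the tag from NS5 or use a GST-tagged version, and keep that control.

As designed, both sets should give strong, similar absorbances, with little or no reduction even though the inhibitor fully blocks the interaction.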